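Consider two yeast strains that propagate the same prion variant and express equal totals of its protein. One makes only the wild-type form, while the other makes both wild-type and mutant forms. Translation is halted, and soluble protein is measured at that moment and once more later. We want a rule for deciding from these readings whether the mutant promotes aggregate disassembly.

Without synthesis, and neglecting degradation, the soluble pool S obeys

dS/dt = release − k × ends × S,

where k is the conversion rate constant. Hsp104 fragmentation creates ends and releases protein from pieces too small to remain stable. Integrating and dividing by the starting pool gives

R = S(after)/S(before) = 1 + (amount released − amount captured)/S(before).

Thus R exceeds 1 only when release outweighs all capture. In weak, slowly fragmented variants, capture dominates and wild-type R lies below 1. A mutant can add enough release to erase this entire deficit and still show no rise. The first condition is therefore R(mutant) > R(wild type), measured for each variant.

Poor capture could also raise R. Inhibiting Hsp104 separates these explanations, because curbing release restores the decline only if the protein remains capturable. The second condition is therefore R(mutant with 3 mM guanidine hydrochloride) < R(mutant).

Require statistical support for both, and treat wild type with guanidine to gauge its general effect. Since R combines opposing flows, it establishes neither a release rate nor net clearance.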